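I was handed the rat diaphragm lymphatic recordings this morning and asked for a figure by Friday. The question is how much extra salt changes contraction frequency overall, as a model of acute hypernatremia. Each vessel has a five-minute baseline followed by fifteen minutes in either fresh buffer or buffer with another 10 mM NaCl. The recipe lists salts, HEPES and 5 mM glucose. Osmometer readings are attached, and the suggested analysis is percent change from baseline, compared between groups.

A rushed caption would call this a purely osmotic effect, although sodium and chloride rose too. I have been asked for their combined effect, however, so NaCl is the right treatment.

Could the reference bath be slowing the vessels? That happens when sorbitol is used to set osmolarity, since it can take away up to about half the frequency in this tissue by itself. High glucose can also suppress some lymphatics. In those circumstances I would check glucose against about 5 mM, equilibrate at a non-suppressive level, and use mannitol for no more than about twenty minutes altogether.

But this recipe contains no sugar alcohol, and its glucose is already 5 mM. I have no substitution to validate and no mannitol time to budget, so the suggested analysis stands.

I will count contractions each minute and calculate 100 × (frequency − baseline) / baseline for each vessel. Then I will average within animals, plot both time courses, and report the difference between salt and fresh buffer with a confidence interval.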